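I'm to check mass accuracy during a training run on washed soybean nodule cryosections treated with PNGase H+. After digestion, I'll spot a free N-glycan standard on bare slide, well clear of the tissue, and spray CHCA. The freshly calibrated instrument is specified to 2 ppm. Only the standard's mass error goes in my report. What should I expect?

Unanchored material is being washed and then digested, a sequence that can strip out or conceal a substrate. That is probably why frozen nodule sections sometimes yield no glycans. Findings vary by lab, so for tissue maps I'd pilot formalin-fixed paraffin sections, dried without a water exchange after acidic retrieval to keep the enzyme active.

These sections may well be blank. But my standard is already free, arrives after the washes, and never touches tissue, so their failure can't change its mass. I expect its sodium adduct within about 2 ppm, and I'll run the cryosections as planned.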